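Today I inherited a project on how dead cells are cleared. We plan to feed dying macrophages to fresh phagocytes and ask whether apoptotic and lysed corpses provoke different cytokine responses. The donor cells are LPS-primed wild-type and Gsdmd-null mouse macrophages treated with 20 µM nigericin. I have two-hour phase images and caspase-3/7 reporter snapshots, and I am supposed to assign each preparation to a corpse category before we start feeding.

Nigericin on Gsdmd-null cells is what catches my eye. It can leave them bloated despite active apoptotic caspases, probably osmotically, so my corpse categories could be wrong. The snapshots cannot rescue them, since pyroptotic cells are also reporter-positive.

I will remake the preparations with 5 mM ATP and film reporter onset against propidium iodide entry. Shrinkage and fragmentation, with the reporter leading clearly more than in wild type, will mean apoptosis. Swelling with simultaneous signals will mean lysis. Not every laboratory sees this distortion, so I will check a nigericin dish alongside.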